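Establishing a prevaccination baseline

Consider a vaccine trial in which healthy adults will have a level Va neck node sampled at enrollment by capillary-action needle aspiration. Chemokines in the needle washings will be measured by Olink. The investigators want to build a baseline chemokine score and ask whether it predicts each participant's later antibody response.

The score depends on which washing is measured. Although an initial pass seems the purest baseline, a second pass into such nodes provides stronger, more uniform protein profiles across donors, with more signal than ordinary blood contamination can supply.

Enter the node twice with fresh 23G needles. Collect the second needle's first 1 mL PBS wash separately, spin out the cells, and retain the supernatant whatever its color. Prepare a control identically from a matching needle filled with the participant's finger-prick blood. Build the score from the chemokines in that second-pass wash that exceed the control.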